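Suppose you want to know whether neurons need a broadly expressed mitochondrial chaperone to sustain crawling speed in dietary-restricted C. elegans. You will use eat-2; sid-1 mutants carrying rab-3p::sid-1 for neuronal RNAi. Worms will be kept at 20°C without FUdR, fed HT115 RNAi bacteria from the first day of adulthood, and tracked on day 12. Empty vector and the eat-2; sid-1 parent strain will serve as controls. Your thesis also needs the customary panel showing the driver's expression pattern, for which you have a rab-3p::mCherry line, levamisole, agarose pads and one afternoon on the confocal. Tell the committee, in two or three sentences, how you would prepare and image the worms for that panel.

The panel has to show where the rab-3 promoter is active, because that is where SID-1 should restore uptake of double-stranded RNA. The customary picture uses an L4 or young adult, which is clean and easy to mount. That works when the experiment also happens in young animals. Here feeding begins on day 1 and speed is measured on day 12, so a young worm documents only the start of the knockdown.

I expect expression to remain neuronal, but it could fade or appear elsewhere with age. Including old animals costs some plate transfers and no extra booking, provided I start that cohort about two weeks ahead. Without FUdR, I will need to move them daily while they are laying, and start with spares to cover losses.

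Levamisole might seem awkward because eat-2 encodes a nicotinic receptor subunit. That subunit acts in the pharynx, however, while levamisole paralyses through different receptors in body wall muscle, so the usual mount should work. Crossing the reporter into eat-2; sid-1 would match the experiment more closely, but I have no specific reason to expect either mutation to redirect this promoter, and the legend can state the background.

Old intestines accumulate autofluorescent material that could be mistaken for leaky expression. It should be weaker in the red channel than in the green, and an age-matched nontransgenic worm will show how much remains. Since mCherry is long-lived, the old animals will show where the promoter has been active, without proving continued transcription or knockdown. That is enough for this panel.

I am fairly confident that one afternoon will suffice, and I would tell the committee this. I will grow staggered rab-3p::mCherry cohorts at 20°C, on empty-vector HT115 from adulthood and without FUdR, so that day 1 and day 12 adults are ready together. I will mount about five to ten of each in 10 mM levamisole on 2% agarose pads and promptly collect tiled whole-body z-stacks with 561 nm excitation and transmitted light, adding a closer view of the head. A few nontransgenic day 12 worms, imaged at identical settings, will control for autofluorescence.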